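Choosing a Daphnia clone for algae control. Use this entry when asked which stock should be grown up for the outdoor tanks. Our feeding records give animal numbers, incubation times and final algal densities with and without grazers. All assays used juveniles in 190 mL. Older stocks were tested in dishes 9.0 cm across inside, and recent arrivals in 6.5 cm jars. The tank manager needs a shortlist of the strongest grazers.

1. Calculate water depth divided by internal diameter for every record. The dishes give about 0.33 and the jars 0.88. Higher ratios slow swimming and reduce clearance at equal volume, so a pooled ranking would favour older stocks.
2. Rank initially within each vessel type. Control correction and good oxygen cannot make the types comparable, because the animals themselves graze differently.
3. Retest the leaders from both groups in both vessels side by side. This is the decisive step, since the records cannot separate clone from shape. Do not substitute a correction based on swimming speed, which is only correlated with clearance.
4. Use about six grazed vessels per clone and shape, plus six controls per shape. Match body size, stocking, food and mixing, since these also affect feeding.
5. Compute clearance as V × ln(Cc/Cg)/(Nt), which allows for algal growth. V is volume, Cc and Cg are final control and grazed densities, N is animal count and t is time.
6. Shortlist clones that do well in both shapes. Measure their performance in the tanks before setting stocking numbers, because small-vessel rates may not transfer.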